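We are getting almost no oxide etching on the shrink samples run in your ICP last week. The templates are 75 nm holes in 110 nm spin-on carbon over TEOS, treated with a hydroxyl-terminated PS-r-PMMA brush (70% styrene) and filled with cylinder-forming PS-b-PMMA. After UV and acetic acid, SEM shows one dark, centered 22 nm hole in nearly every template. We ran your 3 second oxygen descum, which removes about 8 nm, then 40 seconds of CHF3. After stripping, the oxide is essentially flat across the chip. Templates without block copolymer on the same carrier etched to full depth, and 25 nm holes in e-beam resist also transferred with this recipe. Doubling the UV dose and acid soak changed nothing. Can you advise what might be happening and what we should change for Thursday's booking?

Most likely the cylinders end on a polystyrene plug that your 8 nm descum cannot clear. A 70% styrene brush can make carbon prefer polystyrene while TEOS still prefers PMMA. PMMA then coats the floor, and its attached polystyrene builds a plug tens of nanometers thick, invisible to top-down SEM. Your controls argue against the oxide recipe or incomplete PMMA removal.

On Thursday, run directional 10, 15, 20 and 25 second descums (nominally 27 to 67 nm) with the CHF3 step unchanged. Check that enough mask survives, then strip and inspect. Use the shortest that opens the holes consistently, allowing for slower etching at the bottom and some widening. Cross-section an unetched piece if possible to measure the plug.

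If the holes widen too much before clearing, try a thinner fill or a more neutral floor, though that remedy is unproven. Simply lowering the styrene fraction could strengthen the floor's PMMA preference. If sections show a clear floor, suspect fluorocarbon buildup in these deeper holes and add a little oxygen.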